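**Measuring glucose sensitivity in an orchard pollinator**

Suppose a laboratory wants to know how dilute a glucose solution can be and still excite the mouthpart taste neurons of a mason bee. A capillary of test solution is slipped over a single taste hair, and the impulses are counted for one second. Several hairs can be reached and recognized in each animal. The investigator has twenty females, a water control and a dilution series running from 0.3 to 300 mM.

Begin by mapping water responses at every position. In *Bombus terrestris*, limited evidence indicates that galeal A-type hairs 4–6 from the tip fire more to water than hairs 1–3, producing spikes inseparable from the sugar neuron's. Solutes suppress this activity, so subtracting a blank removes too much, and an additive position term cannot follow the change.

That numbering may not transfer to mason bees. Identify their quietest hairs, and check the remaining background with a series of a nonstimulating sugar. Fix those positions before viewing glucose responses, record them in every female, and test each concentration against water using only those hairs.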